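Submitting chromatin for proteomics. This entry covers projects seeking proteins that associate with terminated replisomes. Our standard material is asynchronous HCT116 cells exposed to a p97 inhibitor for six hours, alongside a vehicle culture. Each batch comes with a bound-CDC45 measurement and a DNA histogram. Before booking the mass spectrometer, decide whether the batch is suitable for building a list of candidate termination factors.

Approve batches only after testing whether replication advanced during treatment.

1. Label sister dishes with 10 µM EdU for 30 minutes, then wash and dose. Tracking is necessary because p97 inhibition apparently stalls every phase, preserving the histogram.
2. Sample at zero, three and six hours, and when controls finish replicating, to capture movement.
3. Compute (mean DNA − G1 peak)/(G2 peak − G1 peak) for undivided labelled cells. Advancing cells go from about 0.5 towards 1.
4. Hold batches that trail vehicle, because stalled-fork proteins could contaminate your candidate list.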